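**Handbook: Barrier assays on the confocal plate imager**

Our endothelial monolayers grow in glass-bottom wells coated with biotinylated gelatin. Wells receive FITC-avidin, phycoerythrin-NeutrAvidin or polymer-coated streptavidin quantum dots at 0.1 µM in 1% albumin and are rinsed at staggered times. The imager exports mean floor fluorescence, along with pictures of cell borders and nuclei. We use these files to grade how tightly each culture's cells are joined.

Each exported mean combines tracer that went between cells, went through them or remains inside them. Proteins use junctions, whereas the dots appear to cross cell bodies and can score about fourfold above the much smaller avidin. Grading by probe size could therefore condemn a tight culture.

1. Inspect deposits against borders and nuclei first, because averaging hides the route. Lines and corner spots are junctional, while diffuse signal suggests passage through cells.
2. Add 10 nM platelet-activating factor to spare protein wells, because resting leak sites are faint.
3. Convert intensity to amount per area, N, using standards, because the labels differ in brightness. Calculate P = (dN/dt)/C₀, where C₀ is the applied concentration.
4. Grade junctions with the two proteins only, because size comparisons require a common pathway.
5. Include biotin-free dot wells, because signal persisting there suggests retention in cells. Record dot permeability as apparent until capture is confirmed.
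6. Recheck the pattern for each cell type and dot coating, because the evidence is limited and static cultures may differ from those grown under flow.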